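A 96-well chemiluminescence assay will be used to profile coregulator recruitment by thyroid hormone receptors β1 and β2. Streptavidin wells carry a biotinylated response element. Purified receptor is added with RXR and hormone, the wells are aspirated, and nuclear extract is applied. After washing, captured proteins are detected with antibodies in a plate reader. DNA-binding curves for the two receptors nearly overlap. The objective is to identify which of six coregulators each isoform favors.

**Rationale.** Coating wells to saturation assumes that more receptor captures more partner. Capture on immobilized DNA can instead drop before the sites are full, despite aspiration, and overlapping binding curves do not imply a common optimum. Support for this is limited and comes from beads, so we will examine it directly in wells.

**Calibration plate.** Each isoform will receive its own twofold dilution series and receptor-free blanks, processed through extract incubation and every wash under final conditions. Parallel wells will report SRC-1 as the benchmark outside our panel, a second established coactivator, retained receptor through a shared epitope, and a receptor-independent DNA-binding control.

**Decision rule.** An isoform's working dose is the lowest giving nearly its highest blank-subtracted SRC-1 signal, provided the second coactivator is also captured well. Doses may differ several-fold. A maximum at the edge of the series requires further doses.

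**Reporting.** Three independent runs will place both isoforms on the same plate. Outcomes are absolute signal and (coregulator − blank) / retained receptor, neither of which measures affinity. Apparent preferences will be retested at flanking doses and in cells.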